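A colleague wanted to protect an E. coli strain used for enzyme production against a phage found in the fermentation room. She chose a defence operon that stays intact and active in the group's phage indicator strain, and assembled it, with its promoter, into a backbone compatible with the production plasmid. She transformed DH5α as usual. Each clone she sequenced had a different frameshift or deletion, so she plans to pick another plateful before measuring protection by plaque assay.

Her next move should be to change the host. Varied disabling changes suggest that DH5α may be selecting against the working operon, in which case more colonies will mostly supply more broken copies. She should put the assembly mixture straight into the indicator strain, sequence several entire plasmids, and bank a correct clone there. This explanation rests on sparse evidence, but splitting one reaction between both strains would test the host's role. The production strain's tolerance is also unknown, so she should confirm sequence and phage restriction again after moving the plasmid into it.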